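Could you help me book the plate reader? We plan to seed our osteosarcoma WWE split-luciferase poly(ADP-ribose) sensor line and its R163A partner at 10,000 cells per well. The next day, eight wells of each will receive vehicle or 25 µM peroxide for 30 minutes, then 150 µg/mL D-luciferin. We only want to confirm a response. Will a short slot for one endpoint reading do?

One reading is enough as long as the stimulus leaves the detection system able to respond. Some treatments don't: the sulfide donor GYY4137 can quench the dye used to see superoxide in worms, making an absence of signal look like an absence of superoxide. Peroxide can likewise suppress your sensor's light, probably through oxidative interference with the luciferase readout, and a single dim endpoint would then suggest a failed construct.

That problem requires doses above about 50 µM in these cells at 30 minutes. Your 25 µM lies comfortably on the rising part of the response, which begins around 12.5 µM. Book the short slot. Replace the medium with the luciferin medium, wait four minutes, read once, and calculate treated over vehicle for each line as usual.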